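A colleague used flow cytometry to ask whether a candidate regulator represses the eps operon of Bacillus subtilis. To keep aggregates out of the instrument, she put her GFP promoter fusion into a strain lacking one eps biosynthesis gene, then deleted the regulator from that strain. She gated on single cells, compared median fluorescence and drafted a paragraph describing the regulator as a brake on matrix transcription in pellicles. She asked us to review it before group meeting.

Repeat the comparison in cells with a complete eps operon, and let that pair decide what the paragraph says. Blocking polysaccharide synthesis can alter how the locus's promoter responds to a regulator, even when the block removes no known regulatory gene. Her two strains could therefore differ clearly while their matrix-producing counterparts barely differ. Measuring cells individually does nothing to remove a genetic interaction.

She should grow wild type, both single mutants and the double mutant together under pellicle conditions, all carrying the same fusion. Disperse whole cultures identically and check them by microscopy, since gating out surviving clumps could discard the cells of interest. Subtract autofluorescence, then report the regulator's fold change and absolute difference in each background. Test the interaction by two-way ANOVA on log fluorescence, using one median per independent culture.

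Agreement would justify her convenient strains under these conditions. An effect confined to the eps mutant should be confirmed in rebuilt strains and described as background dependent. The evidence for this problem is narrow, and only these controls will show whether it applies to Bacillus.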